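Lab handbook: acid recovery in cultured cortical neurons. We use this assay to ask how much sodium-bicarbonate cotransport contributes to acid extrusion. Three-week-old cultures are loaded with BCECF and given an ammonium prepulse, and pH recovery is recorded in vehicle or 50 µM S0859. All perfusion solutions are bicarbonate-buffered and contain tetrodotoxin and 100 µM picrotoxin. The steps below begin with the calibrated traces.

1. Check the bath recipe. S0859 can abolish GABA-A responses, which confounds readouts that depend on them. Here picrotoxin blocks those receptors throughout both conditions, so the usual analysis applies without extra receptor controls.
2. Measure recovery slopes at the same intracellular pH, because transport rate depends on pH.
3. Multiply each slope by total buffering capacity to obtain flux, because buffers damp the pH change.
4. Subtract flux in drug from flux in vehicle to remove drug-insensitive recovery. Report this S0859-sensitive flux as the pharmacological estimate of cotransport.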